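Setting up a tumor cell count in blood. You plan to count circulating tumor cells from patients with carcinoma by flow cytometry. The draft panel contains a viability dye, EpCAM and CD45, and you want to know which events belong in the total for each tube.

A quick count of CD45-negative events would omit real tumor cells that carry CD45. To recover some of them, skip CD45 depletion and mark leukocytes with CD3, CD14, CD16, CD19, CD20 and CD56 in one lineage channel. Collect live, lineage-negative, EpCAM-positive cells, using CD45 only to subdivide them.

Some tumor cells also carry CD3, CD14 or CD16, so save lineage-positive, EpCAM-positive events separately. That group includes nontumor events too. Image it, ideally compare single-cell copy-number profiles with the patient's leukocytes, and only then decide which events join the total.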